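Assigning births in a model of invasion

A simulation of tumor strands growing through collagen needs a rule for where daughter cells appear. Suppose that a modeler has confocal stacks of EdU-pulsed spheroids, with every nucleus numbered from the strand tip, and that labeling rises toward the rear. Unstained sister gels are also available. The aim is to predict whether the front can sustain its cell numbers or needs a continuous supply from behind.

Setting birth rates from EdU can misplace the daughters. Cells may copy their DNA as followers and advance during G2, so weakly labeled leaders can divide most. Base births on each rank's phospho-histone H3 fraction instead. Then count G2 cells, which have cytoplasmic cyclin B1 without phospho-histone H3, and divide by the EdU-positive count at each rank. Two-color FUCCI merges these phases and cannot supply this ratio. If G2/S rises tipward, measure G2 drift by tracking and include it in the model. Evidence for drift is mixed, so verify the birth rates against filmed divisions per cell-hour.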